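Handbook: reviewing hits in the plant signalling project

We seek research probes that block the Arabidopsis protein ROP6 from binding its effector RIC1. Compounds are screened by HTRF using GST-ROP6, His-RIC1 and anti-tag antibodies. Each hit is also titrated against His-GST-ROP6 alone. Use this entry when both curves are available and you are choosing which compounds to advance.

1. Retain hits that inhibit His-GST-ROP6 for now. This reagent contains the target, so discarding its inhibitors can discard real ROP6 binders.
2. Titrate the hits against His-GST at the same protein concentration, with identical antibodies and buffer. This shows whether the effect needs ROP6.
3. Reject compounds that inhibit His-GST at doses comparable to the primary assay, since they act without either partner.
4. Where His-GST stays flat, test binding to GST-free ROP6 by SPR or thermophoresis. The pattern's predictive value is unknown, and denaturation could also cause it.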